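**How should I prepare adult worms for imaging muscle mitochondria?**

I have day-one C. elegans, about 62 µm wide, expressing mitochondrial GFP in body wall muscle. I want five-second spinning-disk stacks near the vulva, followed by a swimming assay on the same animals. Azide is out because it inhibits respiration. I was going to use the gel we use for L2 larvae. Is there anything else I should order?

Order uniform 30 µm polystyrene beads. If your gel is 30% w/v Pluronic F127, adults will crawl through it at around 120 µm per stack. Buying 40 µm beads to be gentle still leaves around 24 µm, enough to scramble a mitochondrial network. With 30 µm beads, friction against the glass cuts that to 1–2 µm. Your compression would be 1 − 30/62, or 0.52, within the target of 0.5–0.6. Yes, the worms really are flattened to just under half their diameter.

Keep the beads suspended in F127 at 4°C. Place about ten worms in 10 µL of buffer, then put suspension around them and on the coverslip. Within two minutes, press it down evenly onto a single layer of beads, and allow it to gel at room temperature. Afterward, lift the glass and free the worms with buffer.

Stay within ten minutes, which should leave swimming intact, and include unmounted controls. Hours in the mount can fragment mitochondria.

Not every lab gets the same stillness, so measure landmark movement in several worms first. You may also need to register away a few microns of internal motion.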